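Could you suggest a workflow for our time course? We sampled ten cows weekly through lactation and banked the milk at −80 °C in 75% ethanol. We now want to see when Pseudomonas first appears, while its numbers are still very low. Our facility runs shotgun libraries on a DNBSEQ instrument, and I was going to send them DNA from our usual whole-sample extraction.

I would put selective host lysis ahead of extraction. On any sequencer, whole-milk DNA gives overwhelmingly cow reads, and your earliest positive weeks could look negative. Ethanol storage does not close off this option. Although you might expect the nuclease to destroy the DNA of ethanol-treated bacteria, enough can stay protected for very scarce cells to be detected.

1. Run a pilot, because the evidence covers only Brucella with HostZERO and partial losses are possible. Process split samples with and without depletion. Include unspiked milk and milk spiked with Pseudomonas before preservation.

2. Mix each thawed sample and take 4 mL, equivalent to 1 mL of milk. Centrifuge at 16,000 × g, remove the liquid thoroughly and take up the pellet in 200 µL of PBS.

3. Complete the HostZERO depletion stage. Only then bead beat in a precooled mill at 50 Hz for 3 minutes and purify. Expect little DNA, and agree on a low-input library protocol with your facility.

4. Sequence blanks from every kit. This is essential for you, because Pseudomonadaceae DNA occurs in reagents and becomes more prominent as cow DNA disappears. A rise after depletion could come entirely from the kit.

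5. Assign reads with Kraken2 and verify Pseudomonas hits by BLAST. Adopt depletion for the whole series if target reads per million increase and clearly exceed the background in your negative controls.

6. Predict target reads by multiplying the pilot's reads per million by depth in millions. To identify the organism, map to candidate genomes and take the one with the fewest SNPs per covered base. Subsample reads from a known isolate to learn how many you need.

Keep an undepleted portion from each week, since the treatment removes free DNA and can reduce Moraxellaceae, Staphylococcaceae, rare families and resistance genes.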